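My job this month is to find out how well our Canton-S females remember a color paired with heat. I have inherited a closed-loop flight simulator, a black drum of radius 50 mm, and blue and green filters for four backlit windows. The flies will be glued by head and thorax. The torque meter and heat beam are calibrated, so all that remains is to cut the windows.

My instinct is to cut at eye level, but on black that can leave almost no memory, even in flies that distinguish the colors and escape the heat. I will center the windows 20° up, spanning +10° to +30°. Using radius × tan(elevation), the edges go 8.8 and 28.9 mm above the eye. Upward head pitch subtracts from that elevation, so I will level every head under a scaled eyepiece. Since 20° is only a starting value, I will verify it with the heat off, scoring (safe time − punished time)/total time.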